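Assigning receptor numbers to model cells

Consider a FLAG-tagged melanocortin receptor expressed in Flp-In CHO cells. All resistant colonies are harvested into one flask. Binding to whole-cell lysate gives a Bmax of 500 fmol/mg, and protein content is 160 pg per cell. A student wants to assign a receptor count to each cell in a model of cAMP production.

The population mean is M = 0.602 × 500 × 160, or about 48,000. Clustering every cell around this value would treat the flask as a uniform clone, which neither targeted integration nor drug selection guarantees. With some receptors, apparently empty cells grow beside very bright ones. A narrow model then overcounts potential responders and understates their receptor numbers.

Measure the shape by flow cytometry, permeabilising the cells to match the lysate assay and setting the threshold with parental cells. Resample background-corrected intensities after scaling their average to M. Verify that the model preserves the mean, the negative share and the bright tail.

No typical spread is established, so without staining, compare several. Let a fraction f of 0, 0.25 or 0.5 carry zero or very few receptors. Give the others a lognormal distribution with mean M/(1 − f) and a coefficient of variation from 0.35 to 1.5. If these populations lead to different conclusions about cAMP, the student must measure before choosing one.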